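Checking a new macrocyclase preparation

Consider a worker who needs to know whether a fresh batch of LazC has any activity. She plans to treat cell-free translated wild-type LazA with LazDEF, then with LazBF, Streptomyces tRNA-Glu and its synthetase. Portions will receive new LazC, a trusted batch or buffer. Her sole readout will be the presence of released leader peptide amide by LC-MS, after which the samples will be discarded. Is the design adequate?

Use the sequential assay as designed. Order of addition matters when the goal is authentic lactazole A, because forming the azoles beforehand leaves the macrocycle with an extra or a missing dehydration. Such preparations require every component from the beginning.

Here the intermediate will be mainly overdehydrated, but LazC still cyclizes it, and ring closure releases the same leader amide. The readout therefore answers the question. If leader amide appears with both enzyme batches and is absent from the buffer control, conclude that the new LazC is active.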